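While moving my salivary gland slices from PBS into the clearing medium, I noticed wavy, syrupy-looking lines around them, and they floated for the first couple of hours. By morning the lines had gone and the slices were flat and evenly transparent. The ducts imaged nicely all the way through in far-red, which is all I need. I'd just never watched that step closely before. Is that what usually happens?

Yes, that is what usually happens, and your slices behaved just as they should. The wavy lines are called schlieren. They appear when PBS leaving the tissue meets a medium with a higher refractive index, bending the light as syrup does when you pour it into water. They vanish once the liquids have mixed.

The floating has a similar explanation. A slice full of PBS is less dense than the clearing medium, so it rides at the surface until enough medium has diffused in. A couple of hours is quite ordinary, and thicker or fattier pieces may take longer. Flat, evenly transparent slices with ducts visible all the way through are the best evidence that the exchange worked, so I would keep your protocol as it is.

Just make sure that floating slices stay wet on top, and keep the container closed so the medium doesn't concentrate overnight. If you ever see those lines around a slice when you are about to image, give it a few more hours in fresh medium, since they mean it is still equilibrating.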